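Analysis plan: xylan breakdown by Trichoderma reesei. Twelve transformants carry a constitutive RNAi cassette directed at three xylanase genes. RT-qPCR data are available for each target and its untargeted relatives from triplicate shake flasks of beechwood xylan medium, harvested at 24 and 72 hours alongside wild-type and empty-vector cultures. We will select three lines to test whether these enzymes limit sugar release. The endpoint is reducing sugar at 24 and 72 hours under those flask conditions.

Selection will use the existing data. Silencing can weaken or reverse when a fungus leaves its screening medium for a different environment, particularly a host, and lines must then be screened there. Here, screening and endpoint share their medium and timing, so the flask measurements suffice.

For each gene, we will normalize Cq to stable references, subtract the time-matched wild-type ΔCq, and report 2^(−ΔΔCq), provided efficiencies are near 100%. We will advance three independent lines with every target reduced, confirm expression during the sugar assay, and require agreement among them.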